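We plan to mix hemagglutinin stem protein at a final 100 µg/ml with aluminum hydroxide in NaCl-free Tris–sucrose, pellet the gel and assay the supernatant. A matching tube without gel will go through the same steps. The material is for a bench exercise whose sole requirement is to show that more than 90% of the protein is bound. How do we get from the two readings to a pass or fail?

Hastily adding salt would give you a binding figure for the wrong mixture. Salt matters when judging potency, since mice respond better to this vaccine with 140 mM NaCl than without, despite over 90% adsorption in both. Your exercise asks only about binding.

Protein either sediments with the gel or stays dissolved. The gel-free tube gives the total concentration T, and the supernatant gives the free concentration S, so the bound fraction is 1 − S/T after blank correction. Keep your buffer, and pass the sample if S is below one tenth of T.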